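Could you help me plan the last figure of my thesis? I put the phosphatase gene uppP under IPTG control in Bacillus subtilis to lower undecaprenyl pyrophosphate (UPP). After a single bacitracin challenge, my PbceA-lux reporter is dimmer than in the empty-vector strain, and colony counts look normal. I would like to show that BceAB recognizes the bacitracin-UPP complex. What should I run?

Your readings combine how much complex forms with how strongly the cells can respond. Extra phosphatase can halve that response nonspecifically while leaving viability intact, so the dimming is inconclusive. A true target effect changes the dose required.

1. Add a strain lacking bcrC, which encodes the main UPP phosphatase, and a complemented version. Accumulating UPP may give a cleaner answer than depleting it.
2. Titrate bacitracin from zero toward the plateau, staying subinhibitory. Read luminescence per OD at about 30 minutes.
3. Inspect raw plateaus, scale each strain from 0 to 100, and fit y = 100/(1 + (EC50/dose)^h), with half-maximal dose EC50 and slope h. Compare shared and separate EC50 fits by an extra sum-of-squares F test.
4. Repeat with mersacidin, and with nisin on a PsdAB reporter.
5. Confirm with bceAB under an independent promoter, because it regulates its own production.

Build the figure around whether EC50 shifts for bacitracin alone, with unchanged curve shape. Overlapping scaled curves and equally dimmed controls indicate a general effect. Other groups' experience is mixed, so verify the pattern in independent clones.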